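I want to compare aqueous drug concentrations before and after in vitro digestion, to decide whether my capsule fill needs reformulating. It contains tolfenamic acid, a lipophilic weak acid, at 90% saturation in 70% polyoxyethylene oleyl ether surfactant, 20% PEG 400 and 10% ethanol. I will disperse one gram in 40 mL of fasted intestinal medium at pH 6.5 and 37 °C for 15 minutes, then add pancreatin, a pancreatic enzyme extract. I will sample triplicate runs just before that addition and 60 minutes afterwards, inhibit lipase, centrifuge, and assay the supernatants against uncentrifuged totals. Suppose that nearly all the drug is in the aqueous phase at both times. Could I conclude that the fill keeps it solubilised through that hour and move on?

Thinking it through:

An unchanged aqueous concentration could mean that the pancreatin did nothing, which would ordinarily make us question the enzyme. This fill, though, offers lipase essentially nothing to cleave. The surfactant's oleyl chain is attached through an ether bond, and neither PEG 400 nor ethanol is a substrate. Little digestion is therefore the expected behaviour of the formulation, and a more active enzyme preparation would not dismantle its micelles. Any products from phospholipid in the medium would be minor beside that much surfactant.

Dilution is the more direct challenge, since the drug starts at 90% saturation and the cosolvents fall below 1% in the vessel. Their solvent power is largely lost, but we still have 0.7 g of surfactant in about 40 mL. That is roughly 17 mg per mL, far above its critical micelle concentration. Tolfenamic acid is also substantially ionised at pH 6.5, which helps. The dispersion might nevertheless be supersaturated, but our claim concerns only the hour tested, and appreciable crystallisation during that time would lower the second measurement. Precipitation followed by complete redissolution is implausible when nothing is adding much solubilising capacity.

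Could the supernatant contain drug that only appears solubilised? In an oily formulation, fine undigested droplets can be mistaken for the aqueous phase, but we have no oil here. Drug crystals are denser than the medium and should pellet, and it is unlikely that nearly the whole dose would persist for 75 minutes as particles too small to sediment. Drug held in micelles does remain in the supernatant, but that is precisely the solubilisation we want to measure. Comparing with uncentrifuged totals also accounts for dilution by the enzyme addition, so a volume change will not distort the fraction.

Yes, if nearly all the drug is aqueous at both times across the triplicates, we can conclude with good confidence that the fill keeps it solubilised through that hour under these conditions, and move on without reformulating.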